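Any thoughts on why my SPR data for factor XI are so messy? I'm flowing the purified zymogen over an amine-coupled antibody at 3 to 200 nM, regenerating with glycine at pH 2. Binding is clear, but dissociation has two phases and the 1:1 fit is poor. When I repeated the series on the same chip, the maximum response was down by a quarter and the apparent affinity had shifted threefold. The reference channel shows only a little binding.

My best bet is that pH 2 is damaging the antibody, while the two phases arise because factor XI is a homodimer. It can bridge neighbouring antibodies, so a 1:1 fit fails and the apparent affinity shifts as the active surface density falls.

I'd reverse the assay, capturing a little factor XI through an antibody to another epitope and flowing your antibody's Fab over it. That removes avidity, whereas flowing intact IgG would bring it back. Use a fresh chip and single-cycle kinetics, with five threefold concentration steps around the expected KD, 30 to 50 µL/min and an Rmax of about 20 to 50 RU.

Your existing baselines will help identify the other likely cause of lost capacity, incomplete regeneration. A climbing baseline means factor XI is staying behind, so try two short pulses. A steady or falling baseline with shrinking responses points to damage, so scout glycine at pH 2.5 to 3, or 2 to 3 M magnesium chloride. If a slow tail persists, remove aggregates from your analyte by size exclusion.

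If making Fab isn't practical, capture fresh antibody each cycle on an anti-Fc surface at the lowest usable density, and report the affinity as apparent. Faster dissociation at lower density supports bridging. Either way, repeat an identical injection at the start and end to check that the surface has held up.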